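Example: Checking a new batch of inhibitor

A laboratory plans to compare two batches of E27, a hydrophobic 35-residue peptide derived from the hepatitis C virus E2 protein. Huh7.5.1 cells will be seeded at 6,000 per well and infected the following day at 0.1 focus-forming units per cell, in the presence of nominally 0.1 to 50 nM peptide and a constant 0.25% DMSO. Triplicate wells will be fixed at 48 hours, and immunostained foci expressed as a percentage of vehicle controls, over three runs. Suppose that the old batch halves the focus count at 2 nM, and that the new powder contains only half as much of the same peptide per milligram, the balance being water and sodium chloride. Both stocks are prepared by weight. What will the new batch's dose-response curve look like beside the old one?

Each nominal concentration of the new batch delivers half as much peptide, so the question is whether anything else in the wells disturbs that simple relationship.

The extra material is sodium chloride and water. For a peptide of roughly 4 kDa, a nominal 50 nM is about 0.2 micrograms of powder per millilitre. Even if all the added mass were salt, it would contribute only a few micromolar to medium already containing over 100 mM. Water and salt are more concentrated in the stock, but a modest peptide stock in DMSO would still contain little of either. The final DMSO is low and identical in all wells.

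A hydrophobic peptide could damage cell membranes, reducing foci by removing host cells. To explain the midpoint, however, it would need to do substantial harm at 2 nM, whereas nonspecific membrane damage generally requires micromolar concentrations, far above even the top dose. Toxicity is therefore unlikely. It would also follow the actual peptide concentration, so it would shift by the same factor between batches.

The peptide may also stick to tips, tubes and plates, or bind serum proteins. Such losses can be appreciable at nanomolar levels and affect absolute potency. With the same molecule and handling, however, both batches should lose similar amounts at equal actual concentrations, preserving the ratio. Fixation and staining occur after the peptide has acted and treat both alike.

The new curve should have the same shape and slope, shifted twofold to the right (0.3 log units), with half-inhibition at about 4 nM nominal instead of 2 nM. It will approach the same plateau, although its 50 nM point will match the old batch at 25 nM and may show slightly less inhibition. Plotted against actual peptide content, the curves should coincide.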